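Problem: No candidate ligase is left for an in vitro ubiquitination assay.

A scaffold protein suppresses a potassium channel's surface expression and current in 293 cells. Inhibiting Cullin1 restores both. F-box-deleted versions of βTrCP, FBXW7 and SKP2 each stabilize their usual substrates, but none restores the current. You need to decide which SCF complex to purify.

Likely cause: A candidate may have been dropped too soon. Truncated βTrCP can leave a dependent target fully inhibited despite stabilizing its control, and extra plasmid does not cure this. Evidence is limited, and whether other F-box constructs share the weakness is unknown.

Remedy: Establish the requirement before purifying anything. Knock out both βTrCP genes in the same cells. Sequence all copies, subcloning mixed PCR products, because 293 cells may have three or more. Reintroduce βTrCP1 and βTrCP2 stably and individually, as only one may serve this scaffold well.

For every line, divide current without scaffold by current with scaffold. Blots alone can mislead, since protein may return without function. Test a ligase-binding scaffold mutant in parallel if available. It should match wild type in the knockout and differ after add-back, unless it has also lost other contacts.

Decision: If knockout brings the quotient near one, purify the paralog that restores suppression, then test direct ubiquitination. If suppression persists although a known βTrCP target is rescued, investigate other ligases.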